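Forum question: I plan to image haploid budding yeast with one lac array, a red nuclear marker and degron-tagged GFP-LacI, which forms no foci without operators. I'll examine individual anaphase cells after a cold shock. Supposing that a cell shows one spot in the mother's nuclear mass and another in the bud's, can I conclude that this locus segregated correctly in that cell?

Best answer: Aggregates would be the first worry, but your protein needs operators to form foci.

You are using a tight binder that is rapidly degraded, and that can leave sites underfilled, probably because molecules are destroyed while attached. GFP-LacI spots can become very dim as a result. This misleads you when a conclusion depends on brightness, or on a spot being absent.

Yours depends on where two visible spots lie. Your arrays may well be sparsely occupied, but losing label cannot put an array in the wrong nucleus. So yes, that cell has sent one copy each way. Overlay the two channels and score it as correctly segregated.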